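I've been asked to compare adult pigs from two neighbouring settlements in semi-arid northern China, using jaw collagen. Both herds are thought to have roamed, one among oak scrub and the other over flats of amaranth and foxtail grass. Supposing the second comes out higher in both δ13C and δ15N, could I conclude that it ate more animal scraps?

I'd be reading one number as one property, although the groups differ in something else that enters it. Whichever group carries more of that extra ingredient will seem to have more of the property. I remember that gene-silencing hairpins can look weak when their fluorescent reporter carries a long target insert, possibly because of folding or continued translation.

My extra ingredient is wild C4 forage. It could lift the second herd's δ15N, and I'd mistake plant eaters for scavengers.

Wild C4 herbs there can sit about 2.3‰ above C3 herbs, and amaranth nearer 5‰. Labs disagree about how general this is, so I'll check both kinds of forage on unmanured ground. Then I'll estimate each herd's C4 share of dietary nitrogen, multiply the difference by my offset, and subtract. A difference of 0.4 would explain about 0.9‰, or 2‰ with amaranth. Only a remainder clearly beyond my uncertainty would let me propose scraps, and manured fodder would still be a rival explanation.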